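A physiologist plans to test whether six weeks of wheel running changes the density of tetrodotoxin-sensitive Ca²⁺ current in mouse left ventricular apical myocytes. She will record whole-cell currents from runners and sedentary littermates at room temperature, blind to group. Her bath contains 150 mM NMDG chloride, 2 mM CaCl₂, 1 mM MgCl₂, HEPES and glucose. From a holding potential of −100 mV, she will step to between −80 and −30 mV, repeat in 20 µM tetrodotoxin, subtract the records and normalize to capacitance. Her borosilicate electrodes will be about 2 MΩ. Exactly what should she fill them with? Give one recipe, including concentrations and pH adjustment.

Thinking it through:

The usual filling would be a caesium solution, which suppresses potassium currents. Here, however, the signal is a small calcium flux through sodium channels, and anything else passing through those channels will survive the tetrodotoxin subtraction. Toxin-insensitive calcium and potassium currents should largely cancel, and 20 µM toxin blocks most cardiac sodium channels, so the main question is whether the internal cation permeates.

Sodium is clearly excluded, including sodium salts of nucleotides. Caesium is only around a hundredth as permeant as sodium, but calcium also permeates poorly, and there would be about 130 mM caesium against 2 mM calcium. A constant-field estimate at equal permeabilities makes outward caesium current about four times the inward calcium current at −40 mV, and over six times at −30 mV. Even if calcium were ten times more permeant, caesium would cancel roughly half the signal at those voltages. These figures are approximate because ions interact in the pore, but the risk of underestimating density and distorting its voltage dependence is substantial, and blinding would not remove it.

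NMDG is effectively impermeant and already dominates the bath, so using it inside should avoid this problem while still eliminating potassium efflux. Chloride as the counterion keeps the junction potential small, and EGTA keeps the cell relaxed when sodium-dependent calcium extrusion is unavailable.

She should fill the electrodes with 150 mM NMDG free base, 10 mM EGTA free acid, 10 mM HEPES free acid and 4 mM MgATP, titrated to pH 7.2 at room temperature with HCl. This should take roughly 120 mM acid and give about 280 to 295 mOsm. No caesium, sodium or potassium should be added, even during pH adjustment.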